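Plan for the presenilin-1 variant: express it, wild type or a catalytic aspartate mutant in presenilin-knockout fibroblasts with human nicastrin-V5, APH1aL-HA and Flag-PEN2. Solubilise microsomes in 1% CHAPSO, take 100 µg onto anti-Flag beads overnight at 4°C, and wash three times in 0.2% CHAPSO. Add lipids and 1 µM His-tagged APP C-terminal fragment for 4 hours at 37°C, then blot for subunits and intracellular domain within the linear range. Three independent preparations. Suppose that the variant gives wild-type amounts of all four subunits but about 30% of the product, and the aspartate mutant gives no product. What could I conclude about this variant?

Your product comes only from enzyme that assembles, survives solubilisation and stays on the beads, so the first question is what the Flag capture leaves behind. It misses complexes containing endogenous untagged PEN2 and intermediates lacking PEN2, while collecting some free Flag-PEN2. However, active gamma-secretase requires PEN2, and you use the same handle for every construct. To create a threefold difference, capture would have to select very different populations for variant and wild type while still recovering equal presenilin, nicastrin and APH1. That is unlikely, and those equal partners also argue against free PEN2 or losses during washing as the explanation.

Next, the captured enzyme spends four hours at 37°C. A fragile variant could lose activity there while its subunits remained visible on the blot. CHAPSO with lipids normally preserves activity well, so I would not assume this, and it would still be a defect caused by the variant. It only means that your endpoint measures cumulative output and does not give a catalytic constant. Your presenilin blot will also show whether the variant has matured into its N- and C-terminal fragments.

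Finally, the added substrate is cleaved to release intracellular domain, which stays in the reaction provided that you sample the whole mixture. The inactive aspartate mutant shows that its formation depends on presenilin catalysis. Selective product degradation is implausible on identically washed beads, and linear detection makes the ratio meaningful.

You could conclude that the variant assembles into gamma-secretase normally, as judged by subunit recovery, but has a partial loss of function, producing about 70% less APP intracellular domain per recovered complex under these conditions. That applies to the initial epsilon cleavage in APH1aL-containing preparations. Subsequent trimming, the Aβ42/Aβ40 ratio and Notch cleavage would each need their own measurement.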